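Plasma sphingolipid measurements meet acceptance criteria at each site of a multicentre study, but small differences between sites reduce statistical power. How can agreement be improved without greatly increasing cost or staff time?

I'd send every site aliquots of one large plasma pool and use it to correct their results to a common value. Sites can each pass acceptance criteria while carrying a steady bias, and a shared pool measures that for a few extra samples per batch.

- Extract about three aliquots with each batch. For each lipid, multiply study results by the pool's assigned value divided by its batch mean, or use the site's running mean if batches are stable.
- Include a second pool at a different concentration, kept out of the correction, to check that agreement really improves.
- Distribute one lot of calibrators and internal standards, since separately prepared stocks are a common source of bias.
- Agree on tube type, time to centrifugation and spin settings, because a pool cannot correct collection differences. This matters especially for S1P, which blood cells release.

To locate the problem first, have all sites measure the same 10 to 20 samples. If they disagree, the difference is analytical. If they agree, look at sample handling or the populations themselves.

Keep site in the statistical model and balance comparison groups within sites and batches. This recovers much of the power lost to steady offsets, even in existing data. If disagreement varies from sample to sample, shipping frozen aliquots to one laboratory is the better fallback.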